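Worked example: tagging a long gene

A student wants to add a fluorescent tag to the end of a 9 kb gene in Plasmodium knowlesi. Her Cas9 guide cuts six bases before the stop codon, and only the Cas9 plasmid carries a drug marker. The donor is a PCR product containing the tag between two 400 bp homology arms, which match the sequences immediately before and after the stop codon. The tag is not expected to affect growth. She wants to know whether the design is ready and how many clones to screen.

First, measure the distance from the cut to the inner end of each arm, because this decides how long the arms need to be. When that distance is several kilobases, as it would be if she were deleting the whole gene, arm length matters greatly. At 5 kb on each side, expect only about one survivor in seven to be edited with 400 bp arms, against about half with 800 bp arms. The remedy in that case is to lengthen the arms before adding a guide.

Here, both arms begin within a few bases of the cut, and the length of the gene is irrelevant. Arms of 400 bp should give roughly three quarters edited parasites, and doubling them would add little. She can proceed with her design.

1. Confirm that the edit disrupts the guide target, adding silent changes if necessary, so that Cas9 cannot cut the repaired gene.
2. Fuse the arms to the tag one at a time with nested primers. The product will be well below the roughly 6 kb at which assembly becomes troublesome.
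3. Transfect the donor with the Cas9 plasmid and select as usual. Allow about two weeks for recovery.
4. Measure the edited fraction, p, in the recovered culture, counting fluorescent parasites at a stage when the gene is expressed. A junction PCR band shows that integration occurred but does not show how common it is.
5. Clone by limiting dilution and screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of one positive. At p = 0.75 this rounds up to three, and six should provide spares.
6. Check each clone for both junctions and absence of the untagged allele, since wild-type parasites often persist in bulk culture.

The expected fraction rests on little evidence across guides and loci, so her own measurement should set the final clone count.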